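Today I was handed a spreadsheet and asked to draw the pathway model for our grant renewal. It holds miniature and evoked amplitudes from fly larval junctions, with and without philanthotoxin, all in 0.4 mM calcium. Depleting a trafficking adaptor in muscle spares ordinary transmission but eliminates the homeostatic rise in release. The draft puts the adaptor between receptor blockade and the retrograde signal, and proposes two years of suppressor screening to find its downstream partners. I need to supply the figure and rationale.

A quickly drawn figure would present the adaptor as an essential trigger, when these larvae might induce potentiation perfectly well. They might simply be unable to express it at 0.4 mM. We could then spend two years suppressing a defect that is absent at physiological calcium. The muscle site and intact baseline make the arrow tempting, but neither justifies it.

The figure depends most on one missing experiment, so I will request it first. We need depleted and control animals, each treated and untreated, at 1.5 mM calcium with the same magnesium. These must be two-electrode voltage-clamp recordings, or nonlinear summation could pass off a deficit as recovery.

From those I will obtain quantal content, the ratio of mean evoked to mean miniature amplitude. Within each genotype and calcium level, half-sized miniatures should bring twice the quantal content. I will inspect basal release afresh because it may fall behind controls at 1.5 mM. If the homeostatic phenotype changes, recordings at 0.5, 0.7 and 1.0 mM will locate what may be a sharp boundary.

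Placing the arrow also requires different calcium for induction and readout. We will expose preparations to toxin at 0.3 mM and record the moment they are in 1.5 mM, since waiting even minutes would permit induction there. We will also deplete the adaptor in GluRIIA mutants, whose potentiation develops in the animal, and record in both salines.

Full compensation after the exchange, with GluRIIA compensation confined to high calcium, would make me redraw the adaptor as supporting expression in low calcium and refocus the screen. Failure everywhere, with compensating controls, would earn the label "required across the tested range, stage unknown." I cannot assume recovery from its single-pathway precedent. If the deadline comes first, the legend will specify 0.4 mM and say that induction and the physiological requirement are untested.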